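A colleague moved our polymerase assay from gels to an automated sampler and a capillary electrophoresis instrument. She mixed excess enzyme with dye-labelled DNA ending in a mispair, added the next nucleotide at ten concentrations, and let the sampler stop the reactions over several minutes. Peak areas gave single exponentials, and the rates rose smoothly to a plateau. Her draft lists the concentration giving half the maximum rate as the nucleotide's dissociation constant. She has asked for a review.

The customary argument is that slow chemistry lets binding equilibrate, so the rate midpoint, K½, equals the net Kd. Its flaw is the assumption that nucleotide acts only once. If a second molecule binds weakly and speeds incorporation, rates keep climbing after the active site fills. The curve can look perfect while K½ is severalfold to about tenfold above Kd. Capillary detection counts product just as a gel does, so it shares this weakness.

Above all, the draft needs an independent binding measurement, using a fingers-domain fluorophore that leaves activity and fidelity intact.

1. Prevent incorporation with a dideoxy-terminated primer, and use more DNA than enzyme.
2. Titrate nucleotide at equilibrium from far below K½. Correct for dilution and inner-filter absorption, and fit the net Kd.
3. Record stopped-flow traces from tens of micromolar to several millimolar nucleotide, [N], at constant free magnesium. Fit kobs = kclose[N]/(Kground + [N]) + kopen, where Kground describes binding before closure.
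4. Measure release by trapping free nucleotide with excess unlabelled enzyme on extendable DNA. The rate should match kopen, and Kground/(1 + kclose/kopen) should match the titration.
5. Repeat the stopped-flow series to completion with the normal primer, alongside matched quench reactions, since removing the 3′-OH may alter binding.
6. Fit all raw data together by numerical integration, sharing constants between primers only where justified. Extra equilibrated conformations cannot explain a gap, so try a nucleotide-activated branch if simpler models fail. Inspect confidence contours for every parameter.
7. Calculate the share of product made through that branch at each concentration. It may matter mainly above physiological levels.

She should list ground-state Kd, net Kd and K½ separately, naming the primer for each. Until then, her number is a Km. The evidence for this gap comes from one polymerase and one mismatch, and the second site is only inferred, so her own comparison must decide.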